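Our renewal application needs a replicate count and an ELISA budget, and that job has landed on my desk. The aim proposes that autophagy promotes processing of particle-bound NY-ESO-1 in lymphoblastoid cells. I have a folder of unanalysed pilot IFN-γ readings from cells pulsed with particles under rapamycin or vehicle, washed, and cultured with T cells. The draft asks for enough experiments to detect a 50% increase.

Before costing anything, I need to change the prediction to a net decrease. Rapamycin can induce autophagy and still lower IFN-γ after washout, even with minimal peptide that skips processing. Normal viability, uptake and MHC-I wouldn't rule that out. The evidence is slim, so our own pilot must supply the size.

No number of particle-only repeats would support our processing claim. I need to extend the pilot with particles and peptide side by side, at similar, subsaturating responses, under vehicle and each dose.

From each experiment I'll get R = drug IFN-γ / vehicle IFN-γ for both antigens, and D = ln R(particles) − ln R(peptide). This removes general suppression, provided it scales both equally.

For 80% power at two-sided α = 0.05, I need about 8(s/d)² + 2 independent experiments, where d is the log effect sought and s is its standard deviation across experiments. An effect equal to s would take about ten, and one half that size about 34. I'll use ln R for the decrease, but budget the processing aim on D, adding labelled-particle measurements to exclude uptake as the explanation.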